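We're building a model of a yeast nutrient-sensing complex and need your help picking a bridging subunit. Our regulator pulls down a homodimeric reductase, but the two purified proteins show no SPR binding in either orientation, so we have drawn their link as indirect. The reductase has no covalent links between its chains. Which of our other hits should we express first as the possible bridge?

Test the reductase monomer before hunting for a bridge. Your regulator may bind directly at the dimer interface, which neither orientation exposed. Amine-couple the reductase lightly and sparsely, pulse with 10 mM glycine for 30–60 seconds (pH 3, toward 2 as needed), and restore buffer. Confirm that the immobilized signal halves, since a negative is otherwise inconclusive. Then reinject regulator at 0.05–25 µM. Evidence for this rescue is sparse, so include unrelated analyte and acid-treated protein controls. Specific, concentration-dependent binding would mean that your model may need no bridge.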